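Calmodulin can occupy most of the light-chain sites on a working myosin motor, yet be missing when you capture that motor on beads and wash it. Probably it lets go too quickly to survive the washing. You recover only the tightest partner, and are tempted to assign it every site.

Now take a platinum-iridium electrode, deeply roughened by laser to store more charge. Cleaning it with ultrasound removes loose particles, but also snaps off useful texture. It still looks splendid, so you underrate the laser. In both cases, preparation takes away something delicate, and the sturdy remainder passes for the whole. Bring that thought to the microscope.

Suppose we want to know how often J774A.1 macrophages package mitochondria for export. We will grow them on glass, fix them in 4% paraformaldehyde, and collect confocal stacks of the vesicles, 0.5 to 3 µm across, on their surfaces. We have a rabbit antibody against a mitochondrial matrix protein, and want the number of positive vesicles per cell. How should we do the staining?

To admit the antibody we must open membranes, and the things we are counting sit exposed throughout that treatment. A treatment doesn't confine itself to its job, and weak attachments fail first. Detergent is our wash or our ultrasound, the vesicles are our calmodulin or fine texture, and the cell is the reassuring survivor. We would see handsome macrophages and conclude that they seldom export mitochondria.

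No analogy gives you the dose, so write this down. Routine 0.1% Triton X-100 is far too strong. These vesicles can detach, even after fixation, in just 0.01% SDS plus 0.004% Triton. Use 0.0015% SDS plus 0.0006% Triton in PBS for 8 minutes at room temperature, wash once, gently, and leave detergent out of every later solution. This dose may not open mitochondrial membranes, so first confirm that mitochondria in the parent cells stain, and if they don't, switch to an outer-membrane marker or a fixable mitochondrial dye. You may still lose roughly half. Count by transmitted light just after fixation and again after staining to estimate retention, and report your positive vesicles as a lower bound.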